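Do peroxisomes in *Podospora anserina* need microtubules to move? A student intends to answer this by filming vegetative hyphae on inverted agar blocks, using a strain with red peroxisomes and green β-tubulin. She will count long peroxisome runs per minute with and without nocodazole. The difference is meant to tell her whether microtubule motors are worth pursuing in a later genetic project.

Let a be the run rate in cells with bundles, b the rate in cleared cells, and f the fraction of treated cells retaining bundles. If, for simplicity, retained bundles support normal traffic, the treated average is fa + (1 − f)b. The measured drop is therefore (1 − f)(a − b). As f approaches one, even complete dependence on microtubules looks like none.

Here f may be large, because bundles persist at up to 175 µM nocodazole in this preparation, while 350 µM rapidly removes nearly all of them. This is a visual comparison with no counts behind it, and outcomes differ by lab, so she must check it herself.

First, she makes f small by comparing 30, 100, 175 and 350 µM in her own mount against matched DMSO. She inspects tubulin at both shallow and deep positions, immediately and 15 to 30 minutes later. Second, she makes f zero among scored cells by admitting only those without bundles, recording the exclusions. If only 350 µM works, she adds a washout control, since harm at that dose hasn't been ruled out. She should base her motor project on the run rate in cleared cells alone.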